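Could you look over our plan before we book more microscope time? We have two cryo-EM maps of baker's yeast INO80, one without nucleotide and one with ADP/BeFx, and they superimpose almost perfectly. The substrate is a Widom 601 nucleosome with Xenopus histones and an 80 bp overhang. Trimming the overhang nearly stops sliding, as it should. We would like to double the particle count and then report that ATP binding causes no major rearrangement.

What catches my eye is the frog octamer under a yeast motor. That pairing retains overhang sensing, yet it slows sliding by well over an order of magnitude and can make these two maps look alike. Extra particles are unlikely to help, so postpone the booking.

Put your effort into octamers containing yeast H2A, H2B and H3. You need all three, but your existing H4 is an acceptable stand-in.

Before freezing anything, assay both octamers on the same DNA at 10°C, with 40 nM INO80 and 10 nM nucleosomes. Obtain each rate constant k from y = p + (y0 − p)exp(−kt), with y0 and p as the initial and plateau fractions remodeled.

Then collect both nucleotide conditions on the yeast substrate, classify them together and check where each class came from. With the analog, look for bound nucleotide, closed ATPase lobes, further unwrapping and fainter Arp8 module density. Don't discard good particles missing that module, as they may be the activated ones.

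Your present maps support a claim about Xenopus nucleosomes only.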